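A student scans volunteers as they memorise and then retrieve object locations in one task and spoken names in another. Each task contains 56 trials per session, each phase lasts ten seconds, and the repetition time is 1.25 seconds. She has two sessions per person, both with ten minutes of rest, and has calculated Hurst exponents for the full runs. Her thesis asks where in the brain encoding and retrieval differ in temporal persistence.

**1. Her most important step is to cut and join every condition she will compare, including rest. Why?**

Phase estimates require splicing, and spliced task BOLD usually gives a larger H than the unbroken run. She should be prepared for a rise of a few tenths, leaving values near those of segmented rest. Set beside her full-run figures, both encoding and retrieval might appear unusually persistent even if neither mental process were responsible. Matching the processing makes the remaining differences interpretable.

**2. How should she obtain and compare the exponents?**

For every region, task and phase, she takes eight volumes starting at each stimulus onset and links them in sequence, obtaining 448 points. She also links 56 shuffled eight-volume sections of rest.

She centres each series on zero and forms its cumulative sum. Within windows of size s, she removes a quadratic trend, then computes the root-mean-square residual F(s). She averages the two sessions' curves for each region and condition. H is the gradient of log F versus log s across a common band of small scales in which none of the curves bends.

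She then maps encoding against retrieval, locations against names, and each against the rest reference. The comparisons must be regional, since a negligible overall difference can coexist with large local ones. The tasks might also separate during only one phase.

**3. What should she check, and what may she conclude?**

Putting individual volumes in random order should give about 0.5, although reordering sections may not. The spectral exponent should roughly obey β = 2H − 1, which nonstationarity can upset.

Support for the rise is limited, and it may be absent with other timings or in highly engaged areas, so she should quantify it herself. She can also refit the full runs over her narrow band and extract rest at the actual trial times, although these controls are untried.

She may conclude that short-scale temporal structure differs between conditions in particular regions. She cannot infer long-range memory inside ten seconds, or exclude contributions from nearby trial events.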